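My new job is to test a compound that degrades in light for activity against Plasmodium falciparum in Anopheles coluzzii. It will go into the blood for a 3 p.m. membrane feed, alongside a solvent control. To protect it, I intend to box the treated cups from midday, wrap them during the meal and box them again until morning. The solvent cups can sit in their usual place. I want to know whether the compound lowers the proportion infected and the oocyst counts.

Oocyst data reflect how the cups were kept as well as what was in the blood. In A. coluzzii fed P. falciparum, dark enclosure before, during and after the meal gives more infected females and more oocysts than standard lighting, even with feeding time matched and no detectable difference in meal size. Covering only my treated cups would confound the comparison and could hide real blocking. Since the compound needs darkness, the solvent cups will get identical boxes and wrapping, put on and taken off at the same times through all three stages.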